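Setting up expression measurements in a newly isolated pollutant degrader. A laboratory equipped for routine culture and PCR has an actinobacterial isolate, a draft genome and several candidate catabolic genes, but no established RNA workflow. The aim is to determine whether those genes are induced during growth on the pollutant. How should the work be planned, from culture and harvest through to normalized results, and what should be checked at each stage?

Use RT-qPCR to compare pollutant-grown cells with cells on a neutral substrate such as succinate, with at least three independent cultures each and matched solvent. Establish growth curves, confirm pollutant loss against sterile controls, and snap-freeze mid-exponential pellets.

Practice extraction on spare biomass, since lysis is the usual obstacle. Beat with 0.1 mm beads or grind under liquid nitrogen. For Rhodococcus or Gordonia, high-dose lysozyme (40 mg/mL, 37 °C, one hour) opens the wall without special equipment, but check for expression shifts against cells stabilized at harvest. Then column-purify and treat with DNase. Look for sharp ribosomal bands and A260/280 near 2.0.

Reverse-transcribe equal amounts, around 500 ng, with random hexamers. Design 80 to 150 bp amplicons, checking for single products, 90 to 110% efficiency and clean no-RT and no-template controls.

Test references such as gyrB, rpoB and sigA, normalize to the stablest two, and run statistics on ΔCq values. A carbon-free control helps distinguish induction from starvation.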